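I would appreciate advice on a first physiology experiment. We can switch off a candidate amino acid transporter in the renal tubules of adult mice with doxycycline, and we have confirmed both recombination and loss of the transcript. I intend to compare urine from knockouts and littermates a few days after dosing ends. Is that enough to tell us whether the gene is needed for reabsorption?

A normal result then would tell you little, because transporter made before deletion can keep working for weeks, particularly in cortex.

Dose on days 0–10, boost on days 28–30, and sample on days 35–36. Start isocaloric normal and high-protein groups by day 28, since an unstressed kidney may compensate. Blot membranes from cortex and medulla separately, and look for about 90% less cortical protein than in controls. Transcript measurements cannot establish that.

Support for this interval is narrow, so check your own protein in pilot animals at two, four and five weeks.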